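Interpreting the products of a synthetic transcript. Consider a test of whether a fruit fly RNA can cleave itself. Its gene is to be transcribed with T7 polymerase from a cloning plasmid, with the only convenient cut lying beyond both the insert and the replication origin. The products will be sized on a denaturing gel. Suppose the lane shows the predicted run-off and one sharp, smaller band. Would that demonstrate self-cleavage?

Calling the smaller band a self-cleavage product would credit the fly sequence with something the vector may have done. T7 transcripts can end inside a plasmid's replication origin. This accounts for about half of the transcripts on a pJET1.2 derivative and also occurs on at least one other plasmid. With a different origin or orientation, it is a risk to check.

First use the band's size to locate its possible endpoint, counting from the promoter. Then prepare three templates, one cut just ahead of the origin and two cut at different positions past it. Transcribe them in parallel, remove the DNA with DNase, and compare them on a denaturing gel. The origin is implicated when the two longer templates share a short band that ends within it, while the early cut gives a slightly shorter run-off in its place.

A self-cleavage assay has no need for backbone RNA. Make a PCR template with a reverse primer at the end of the insert, and judge cleavage on the RNA from that template.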